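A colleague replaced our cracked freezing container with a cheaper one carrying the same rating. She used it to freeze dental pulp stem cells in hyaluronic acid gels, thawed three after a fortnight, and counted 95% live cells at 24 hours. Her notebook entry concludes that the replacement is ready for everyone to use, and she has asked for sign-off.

Signing now could approve a container whose cells stop growing, secrete little and die days later, all of which a 24-hour count can miss. Matching ratings can conceal roughly threefold differences in cooling time. She should log a dummy vial through about four normally loaded runs, looking for around 30 minutes between −10 and −40 °C, and add insulation and remeasure if cooling is too quick. Because the curve cannot guarantee recovery, she should also compare death, total cell number and secretion with unfrozen gels at 24 and 96 hours.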